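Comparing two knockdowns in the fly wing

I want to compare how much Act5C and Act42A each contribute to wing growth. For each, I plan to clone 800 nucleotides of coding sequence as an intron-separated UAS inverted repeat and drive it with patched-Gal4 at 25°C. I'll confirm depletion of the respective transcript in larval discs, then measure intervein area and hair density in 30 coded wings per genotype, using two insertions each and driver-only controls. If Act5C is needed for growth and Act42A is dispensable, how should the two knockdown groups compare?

My first question is what Dicer will make from these hairpins. Each yields many roughly 21-nucleotide siRNAs, which can silence any closely matching transcript. Act5C and Act42A encode almost identical cytoplasmic actins, and their coding sequences are, roughly, 85 to 90% identical. Across 800 nucleotides, I would expect several perfectly shared stretches and many near matches.

Could that cross-silencing be too weak to matter? I doubt it, because both genes are expressed in the disc and the driver supplies hairpin continuously. The Act42A hairpin need only lower Act5C enough to impair growth. Confirming loss of the intended transcript would miss this, and both insertions would share the problem.

So even if Act42A is dispensable, I expect both groups to show a reduced or malformed L3–L4 region, possibly with disturbed hairs or lethality before adulthood. Severity may differ, but it would not reveal each gene's contribution, and Act42A would wrongly appear necessary. I would instead target the divergent untranslated regions, check for shared 19-nucleotide matches with the other actins, and measure both transcripts in each knockdown with gene-specific primers. Only with that specificity would I expect Act5C wings to be affected while Act42A wings resemble controls.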